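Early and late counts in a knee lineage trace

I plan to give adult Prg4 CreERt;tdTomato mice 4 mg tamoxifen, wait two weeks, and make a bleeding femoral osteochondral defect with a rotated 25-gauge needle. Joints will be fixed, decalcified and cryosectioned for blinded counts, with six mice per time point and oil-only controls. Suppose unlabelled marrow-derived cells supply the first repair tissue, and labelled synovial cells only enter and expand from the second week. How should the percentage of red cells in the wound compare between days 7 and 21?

The percentage of red cells should be low at day 7 and clearly higher at day 21.

At day 7, the wound will mainly contain unlabelled marrow-derived cells. Labelled synovial cells then enter and divide, passing permanent tdTomato expression to their descendants and raising the red fraction.

Could the needle push labelled surface cartilage into the hole and inflate the early count? A few fragments might lodge there, but they would hold few cells compared with the repair tissue and be recognizable as chondrocytes in mature matrix. Both groups undergo the same injury, so this small background would neither create nor conceal a substantial rise by day 21.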